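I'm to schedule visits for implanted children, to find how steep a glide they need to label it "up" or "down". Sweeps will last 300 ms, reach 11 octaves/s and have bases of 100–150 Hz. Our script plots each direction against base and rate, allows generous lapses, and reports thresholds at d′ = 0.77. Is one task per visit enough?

My steeper sweeps also reach higher, and a score fed by a second trait flatters whatever has more of it. Protein interaction predictors can look good at finding partners just by listing proteins that bind themselves, which are easy guesses. Here, listeners tend to call high sounds "up" despite roving, so steep falls get mislabelled. Should I book time for an odd-one-out task with sweeps sharing one range?

The thresholds that this makes unreliable are those read high on the curve. Ours are read at 0.77, where the two tasks give similar values, on modest evidence, and the necessary plots are already routine. Our rates also bracket the expected 2.5 octaves/s. I'll schedule up/down alone.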